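Twenty minutes in buffered saline can kill Candida yeast that lack the sugar trehalose, probably by osmotic shock. Because saline is the routine diluent for colony counting, some cells die on the way to the plate, and the count understates how many survived the actual experiment.

In cotton seedlings, the bacteria used to deliver reporter genes also switch on wound genes. Strains giving more signal, for unknown reasons, provoke more wounding response, which can pass for normal regulation. In both cases, preparation changes the cells, and the change is credited to their biology.

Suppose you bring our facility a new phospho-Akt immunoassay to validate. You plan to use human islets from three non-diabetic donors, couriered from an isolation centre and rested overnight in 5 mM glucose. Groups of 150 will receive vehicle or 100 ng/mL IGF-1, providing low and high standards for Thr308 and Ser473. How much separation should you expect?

Your high standard depends on cells behaving normally soon after rough treatment. Cells occupied with stress often perform their usual functions poorly. Isolation and transport correspond to the dilution or infection, and Akt activation to the property being misread. The standards may therefore nearly coincide, and you could reject a sound assay. Unlike a diluent, however, the islets' history cannot be swapped, so the remedy has to act on the cells.

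Shipped human islets can resist insulin and IGF-1 even without donor diabetes. Persistent mTOR/S6K1 activity, possibly triggered by handling, appears to disconnect the receptor from Akt through feedback on IRS proteins. Laboratories report mixed results, so test your own material. Compare vehicle, IGF-1, the mTOR-damping sensitizer MSDC-0160, and both agents for 90 minutes at 37°C. Try 10, 20 and 50 µM sensitizer, and read the lysates by an established immunoblot. If IGF-1 alone falls short, make your high standard with the lowest combination dose that clearly raises both sites relative to total Akt.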